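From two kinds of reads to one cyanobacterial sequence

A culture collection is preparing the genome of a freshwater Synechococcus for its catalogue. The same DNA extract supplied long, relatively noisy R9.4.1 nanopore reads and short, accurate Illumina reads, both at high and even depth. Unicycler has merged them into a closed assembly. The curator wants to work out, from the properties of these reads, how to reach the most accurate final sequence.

Run medaka once, matched to the basecaller, before giving the assembly four rounds of NextPolish. The order follows from how reads map.

A short read corrects a base only if it can be placed reliably, which often fails in repeats. Divide the assembly's errors into H that short reads cannot fix and E that they can. Short-read polishing alone leaves roughly H, typically dozens.

Long reads span repeats, so medaka can reduce H to a smaller number, h. However, nanopore signals measure homopolymer lengths poorly, so it adds N new errors, often thousands. If the last polisher misses a fraction f of the fixable errors, then:

Final errors ≈ h + f(E + N).

Medaka therefore helps whenever fN < H − h. With NextPolish and good coverage, f is tiny, and only a handful of errors remain. With Pilon, ntEdit or patchy coverage, the inequality can reverse. Stopping at medaka makes f equal to one.

This mechanism is unproven, as is the gain in cyanobacteria. Finish assemblies both ways and check their differences against both read sets.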